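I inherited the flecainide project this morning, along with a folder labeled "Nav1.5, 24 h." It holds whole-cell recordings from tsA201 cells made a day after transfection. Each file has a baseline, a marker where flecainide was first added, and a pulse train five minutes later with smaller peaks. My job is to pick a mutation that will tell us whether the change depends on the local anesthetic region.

My instinct is F1760A, but I should check what those 24 hours mean. If the cells had sat in drug all that time and shown extra current after washout, I would distrust that choice. Mexiletine's slow enhancement persists without the F1760 side chain and disappears in Y1767A, so the familiar mutant can give a misleading negative.

Here the label only counts time since transfection. Flecainide first touched these cells on the rig, and the peaks shrank within minutes. I am looking at ordinary acute block, for which F1760 is the leading residue. I'll order F1760A.

I will transfect it in parallel with wild type and check that both are fully available at about −140 mV. Reducing bath sodium to around 15 mM should keep the clamp under control. Each cell gets the same train before and after flecainide, and I'll divide the last peak in drug by the last peak at baseline. If the mutant retains a larger fraction across several transfections, I can report that block depends on this residue.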